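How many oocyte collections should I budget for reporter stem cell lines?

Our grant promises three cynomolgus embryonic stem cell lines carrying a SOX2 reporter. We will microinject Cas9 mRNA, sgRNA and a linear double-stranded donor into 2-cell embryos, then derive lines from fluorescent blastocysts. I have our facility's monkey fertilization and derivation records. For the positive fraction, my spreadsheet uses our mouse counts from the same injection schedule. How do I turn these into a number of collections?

Best answer: On average, you need 3 ÷ (z × b × d) collections, where z is zygotes per collection, b is correctly targeted blastocysts per injected embryo and d is lines per blastocyst. Add a margin for chance.

Your weak point is b. Waiting for two cells helps mice but sharply lowers cynomolgus knock-in, so your spreadsheet probably underbudgets. Waiting for four cells, nearer monkey genome activation, is worse again.

Plan to inject 1–3 pl into zygotes with two visible pronuclei. Use 100 ng/µl each of Cas9 mRNA and donor, with 50 ng/µl sgRNA. For a further gain, curb competing end joining with 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each.

These choices rest on very few loci, so measure b yourself. Split at least three collections between POLQ and control guides, confirm knockdown by quantitative RT-PCR and sequence both junctions. Effects beyond embryo culture are unestablished in monkeys, so recheck d and each line's genomic integrity too.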